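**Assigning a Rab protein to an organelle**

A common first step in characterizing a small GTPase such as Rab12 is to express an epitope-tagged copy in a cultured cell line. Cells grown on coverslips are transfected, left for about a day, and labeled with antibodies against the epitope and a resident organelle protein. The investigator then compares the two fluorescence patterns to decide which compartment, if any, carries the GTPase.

The outcome depends chiefly on whether the cytosol is removed before fixation. Rabs cycle on and off membranes, and overexpressed Rab12 accumulates in soluble form to a level that masks its Golgi population. Conventional fixation immobilizes both populations, which later permeabilization cannot separate. The masking occurs with a tag at either terminus, although N-terminal tags are preferred because prenylation takes place at the C-terminus.

Pre-extraction addresses this problem. At low concentration, digitonin makes the cholesterol-rich plasma membrane leaky with little effect on internal membranes, allowing soluble protein to escape. Extracted cells are fragile and require gentle pipetting.

1. Cool single-strength buffer (110 mM potassium acetate, 20 mM HEPES at pH 7.2, 2 mM magnesium acetate) and a fivefold preparation.
2. Rinse living cultures twice at single strength.
3. Apply 40 µg/mL digitonin in the same buffer, on ice, for 5 minutes.
4. Rinse at single strength, incubate at fivefold strength for 5 minutes, and rinse again at single strength.
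5. Fix with 4% paraformaldehyde for 15 minutes and wash in PBS.
6. Block for 30 minutes in PBS supplemented with 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine.
7. Immunolabel the epitope and a marker such as TGN46.

The conditions derive from qualitative imaging of Rab12 in HeLa cells and have given inconsistent results elsewhere. Users should validate them with parallel unextracted, untransfected and soluble GFP samples. A good preparation has clear cytoplasm, normally shaped organelles and no epitope signal in untransfected cells. Residual cytoplasmic GFP indicates too little digitonin or time, whereas detachment or deformation indicates too much. Loss of the Rab may reflect salt stripping, in which case step 4 is performed entirely at single strength.

The technique displays only extraction-resistant protein and neither measures membrane occupancy in living cells nor excludes additional sites. It should be omitted when membranes are already distinct or the soluble population is of interest.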